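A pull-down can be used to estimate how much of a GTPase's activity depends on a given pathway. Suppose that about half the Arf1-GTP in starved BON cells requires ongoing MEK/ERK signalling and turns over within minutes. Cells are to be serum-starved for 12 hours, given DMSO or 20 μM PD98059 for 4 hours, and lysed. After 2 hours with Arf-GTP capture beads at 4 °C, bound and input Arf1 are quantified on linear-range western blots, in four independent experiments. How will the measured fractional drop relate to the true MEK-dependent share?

The measured drop is one minus the ratio of bound to input Arf1 in treated cells, divided by the same ratio in DMSO cells. Any constant capture efficiency cancels. Because the dependent pool turns over within minutes, four hours is ample for it to decay.

GTP could be hydrolysed during the two-hour capture, but Arf1 has negligible intrinsic GTPase activity, and cold, dilution and effector binding all limit GAP action. Even a sizeable loss would cancel unless it differed between lysates, which there is little reason to expect. Bead saturation would compress the difference, but capture protein is normally in excess over endogenous Arf1-GTP.

Incomplete inhibition is the more plausible bias. PD98059 prevents MEK1 activation at low micromolar concentrations and is weaker against MEK2. At 20 μM it should suppress most of the modest signalling in starved cells, which a phospho-ERK blot can confirm. Assuming a proportional response, roughly 80–90% inhibition would give a 40–45% drop, leaving the interpretation intact.

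The measured fractional drop should therefore approximate the true MEK-dependent share. Input-normalised Arf1-GTP should fall to about half the DMSO value, with any residual ERK activity making the drop a slight underestimate.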